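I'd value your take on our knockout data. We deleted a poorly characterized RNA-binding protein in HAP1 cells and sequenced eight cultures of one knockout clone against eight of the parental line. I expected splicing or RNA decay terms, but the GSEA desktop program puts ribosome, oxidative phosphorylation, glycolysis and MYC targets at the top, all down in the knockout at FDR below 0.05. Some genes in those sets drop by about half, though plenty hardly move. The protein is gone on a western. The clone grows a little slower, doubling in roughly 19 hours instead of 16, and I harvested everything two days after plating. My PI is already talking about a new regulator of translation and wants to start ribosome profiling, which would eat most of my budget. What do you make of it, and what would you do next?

My best bet is slower growth or a clonal quirk, possibly inflated by GSEA. Those sets track growth rate and culture density, and eight cultures of one clone are still one knockout. I'd hold off on ribosome profiling.

1. Plot signal-to-noise against mean count. With near-identical cultures, a few abundant, changed genes can make sets falsely significant under GSEA's default phenotype permutation. If the spread keeps widening, rerun preranked with the classic statistic, and cross-check with camera, which allows for gene correlation.
2. Check ploidy and cell cycle by DNA staining, since HAP1 readily turns diploid.
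3. Compare two or three independent knockouts, ploidy-matched control clones and a rescue, harvested at equal density. Run qPCR on about eight leading-edge genes. Fresh knockout pools are a quicker alternative.
4. Include parental cells slowed to 19 hours with reduced serum. If they reproduce the signature, growth could explain it.
5. Run rMATS on your existing reads, because GSEA won't detect altered splicing.

If the signature replicates, rescues and exceeds the growth control, try puromycin incorporation or polysome gradients before committing the budget.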